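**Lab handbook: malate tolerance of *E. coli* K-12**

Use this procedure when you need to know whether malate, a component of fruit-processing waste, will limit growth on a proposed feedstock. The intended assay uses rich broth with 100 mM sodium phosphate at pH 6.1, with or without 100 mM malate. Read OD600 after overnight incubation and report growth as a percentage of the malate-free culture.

Complete these steps before adopting the medium. Healthy growth in buffer alone does not show that the buffer leaves an acid's effect untouched. For *C. difficile* DSM 12056 at this pH, 100 mM phosphate does no harm separately, yet almost eliminates the growth that propionate would otherwise allow. That may or may not carry over to *E. coli* and malate.

1. **Cross the acid with the buffer.** Set up replicate cultures with and without malate at 0, 10, 50 and 100 mM phosphate. This is the essential step, because a single buffer level cannot expose an interaction.
2. **Set pH last, and measure it at inoculation and harvest.** Additions move pH, and drift in weak buffer can mimic or hide an acid effect.
3. **Add a separate salt pair.** Replace the planned phosphate with NaCl of equal ionic strength, with and without malate. Half the sum of each ion's concentration times its squared charge gives about 130 mM here. High ionic strength is only one candidate explanation for such interactions, and this pair shows whether plain salt does the same thing. Topping all tubes up to equal sodium would leave ionic strength unequal, since malate and hydrogen phosphate carry two charges.
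4. **Compare like with like.** Express each blank-corrected malate OD as a percentage of the malate-free OD at that same buffer level. This removes the buffer's own effect.
5. **If the percentages differ, examine pH first.** Once pH differences are ruled out, try the least buffer that keeps pH within about 0.2–0.3 units. Don't presume that 10–50 mM will manage. Verify that pH holds and the difference vanishes.
6. **If a difference remains, match NaCl to the weaker buffer.** Lower total salt when both show it, since phosphate is then not required for the effect. Use another buffer when only phosphate shows it.
7. **If the percentages agree and malate-free growth is normal, keep 100 mM phosphate.** It gives the firmest pH control, so use it for all routine runs.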